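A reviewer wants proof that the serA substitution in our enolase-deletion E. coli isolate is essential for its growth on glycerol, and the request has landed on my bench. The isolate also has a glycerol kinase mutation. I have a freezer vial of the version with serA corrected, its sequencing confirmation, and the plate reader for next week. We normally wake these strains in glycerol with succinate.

What will be in my inoculum? The corrected strain retains its other adaptations, and many different substitutions can relieve SerA feedback inhibition. Our usual medium would give such mutants a head start that washing cannot undo, and I might wrongly tell the reviewer that the allele is dispensable.

The key decision is therefore to preculture on M9 with xylose and 40 mM succinate. I will try 5 to 10 mM xylose, which is only a guess. The benefit is known from one background and is unexplained, so I will run our usual medium alongside.

Since the vial contains glycerol, I will streak onto glycerol-free plates and start eight cultures from separate verified colonies, handling the parent identically. After three washes in carbon-free M9 (6,000 × g, three minutes), I will inoculate 20 mM glycerol at OD600 0.01, with succinate-supplemented wells to confirm viability.

Each culture gets its own curve over at least five days. If only the parent grows unsupplemented, necessity is supported. Scattered lags would suggest suppressors, so I will sequence all of serA from any revertant that grows.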